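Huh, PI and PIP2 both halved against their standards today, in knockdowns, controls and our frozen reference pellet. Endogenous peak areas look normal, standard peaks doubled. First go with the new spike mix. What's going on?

Your new spike mix is almost certainly delivering twice as much standard. Normal endogenous areas divided by doubled standard areas give exactly this result, and the reference pellet rules out biology.

These are the likely slips, in order:

1. The mix was made twice as concentrated. Since PI and PIP2 moved together, check shared steps first, such as the final volume or a missed 1:1 dilution, and check whether the new stock vials contain more than the old ones.
2. Twice the volume went in. Check the pipette setting, whether the recipe assumes a smaller spike, and whether samples could have been spiked twice.
3. Solvent evaporated from the mix or stocks. Look for low levels or loose caps, and remake from unopened stocks if so.
4. The old mix was weak, and the new one is right. Reference pellet ratios creeping upwards over previous months would suggest gradual loss, although a mix made wrongly at the outset would look steady.

To tell them apart, take equal volumes of old and new mix through your usual preparation in triplicate, with the same pipette and identical reference material. A twofold difference puts the problem in the mixes, while a match points to today's spiking. If they differ and the records don't show why, or the old mix is gone, use an independent dilution from fresh stock to decide.

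Today's data are usable. Every sample got the same spike, so knockdown versus control comparisons hold, provided the standard peaks remain in the linear range. For absolute amounts or comparisons with earlier batches, apply the measured correction for each standard, as it may not be exactly two.

In future, overlap each new mix with the old for one batch, and store small aliquots in tightly capped vials.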